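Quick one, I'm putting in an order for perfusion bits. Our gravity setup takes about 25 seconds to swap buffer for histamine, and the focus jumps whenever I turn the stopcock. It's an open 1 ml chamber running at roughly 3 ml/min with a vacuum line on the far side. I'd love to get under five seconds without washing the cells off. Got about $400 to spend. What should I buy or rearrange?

Shrink the volume you're exchanging. With 1 ml at 3 ml/min, one chamber volume takes 20 seconds, so faster valves alone won't get you there.

I'd buy a small multi-inlet manifold and a holder, and position a roughly 0.5 mm bore outlet about 0.5 to 1 mm from the imaged cells at a shallow angle. Start at 0.3 to 0.5 ml/min, which should exchange the solution locally in a second or two. Keep the shared tubing to a couple of centimetres, and run buffer through it between applications so the cells feel constant flow. Leave your bath perfusion on to clear the histamine.

The focus jump is probably your hand tugging the tubing or a pressure pulse flexing the coverslip. Mount the stopcocks on a separate stand, tape a slack loop of tubing to the stage, and match the reservoir heights. Spend the remainder on flow regulators and a bevelled suction needle for a steady bath level, plus a solenoid pinch valve if the money stretches.

If you need the whole coverslip stimulated, buy an insert giving about 100 µl instead, which gets you roughly 90% exchange in five seconds at your current flow. Either way, time it with fluorescein and do a buffer-to-buffer switch to check for flow-evoked responses.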